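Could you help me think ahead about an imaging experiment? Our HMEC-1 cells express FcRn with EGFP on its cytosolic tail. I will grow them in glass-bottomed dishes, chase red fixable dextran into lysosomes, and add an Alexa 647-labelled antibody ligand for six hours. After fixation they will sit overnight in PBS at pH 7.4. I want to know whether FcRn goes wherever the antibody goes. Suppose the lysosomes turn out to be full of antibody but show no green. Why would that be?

That pattern does occur with your construct, cells and timing, even in neutral buffer. After the same treatment, permeabilized cells show both GFP and antibody in LAMP-1-positive compartments. Your dishes could therefore look negative despite receptor reaching late compartments.

The cause has not been settled. Acid quenches GFP, and lysosomes may remain acidic after fixation until detergent admits the buffer. Alternatively, chased dextran marks mature lysosomes, where GFP may already be digested, whereas LAMP-1 also marks late endosomes, where it might be visible anyway. The preparation below has been used successfully, but without a same-marker comparison to show that saponin is what matters.

1. Fix parallel dishes in 3.4% paraformaldehyde at room temperature for 15 minutes.
2. Make the essential change, which is to permeabilize and stain. Use 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then 10 μg/mL anti-LAMP-1, then a fluorescent secondary in 0.25 mg/mL saponin. Leaving dextran out of these dishes frees the red channel.
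3. Image in neutral buffer, including dishes without ligand and dishes of untransfected cells. Describe any overlap as "late endosomes/lysosomes", because the stain cannot tell them apart.
4. For a claim about lysosomes in particular, use your fixed dextran dishes. Record the same red and far-red lysosomes before and after saponin at identical settings, and subtract background. Load no-saponin and untransfected controls in the same way.
5. If GFP climbs more than in both controls, it was masked, although this does not identify acid as the cause. Permeabilize before scoring from then on. If nothing changes, the tag could have been either digested or recycled, so repeat with lysosomal protease inhibitors or shorter incubations, keeping the saponin.

Base your answer about delivery on the LAMP-1 dishes, and claim neither recycling nor degradation merely because green is missing.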